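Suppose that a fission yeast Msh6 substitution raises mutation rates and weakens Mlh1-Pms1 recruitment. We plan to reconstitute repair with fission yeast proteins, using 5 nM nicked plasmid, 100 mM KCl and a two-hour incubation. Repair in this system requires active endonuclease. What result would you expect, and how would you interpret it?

**Model answer.** A partly impaired component faces only one lenient test. Lost capacity often goes unnoticed until demand is high. Cells depleted of the export protein SEC23A ship small cargo loads almost normally, probably using a related protein, but lag with large ones.

Low salt may similarly ask little of weakened recruitment, so repair could look normal and wrongly clear the mutant. In budding yeast, 100 mM KCl can entirely mask an activation defect seen at 140 mM, despite endonuclease dependence. Only one mutant supports this, so it needs checking here.

Before claiming proficiency, assay both repair and nicking at 100 and 140 mM total KCl, storage buffers included. Use an intermediate concentration if wild type suffers. A masked defect should appear as mutant activity declining relative to wild type as salt rises.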